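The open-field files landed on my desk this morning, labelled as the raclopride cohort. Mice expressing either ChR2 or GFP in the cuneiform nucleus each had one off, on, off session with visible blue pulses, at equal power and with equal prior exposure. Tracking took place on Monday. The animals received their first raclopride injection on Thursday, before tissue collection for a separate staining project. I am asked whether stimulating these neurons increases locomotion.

A rushed analysis of drugged mice can mistake a reaction to the laser for an effect of the opsin, so the label made me check the dates. That trouble arises when a drug is acting during illumination and the opsin-free controls were tested only without it. The drug may change how animals respond to the flashes, and those controls would miss the change.

Here, every track was recorded three days before any raclopride was given. The injection cannot have affected Monday's behaviour, and both groups met the same light in the same drug-free state. The existing GFP sessions are the right comparison, and I need no additional ones.

I'll proceed normally. For each mouse, I'll subtract baseline distance per minute from distance per minute during the pulses. Then I'll subtract the GFP group's mean change from the ChR2 group's and put a confidence interval on that difference. If it lies above zero, I'll report that stimulation increases locomotion. I'll also plot the final off period to see whether activity settles again.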